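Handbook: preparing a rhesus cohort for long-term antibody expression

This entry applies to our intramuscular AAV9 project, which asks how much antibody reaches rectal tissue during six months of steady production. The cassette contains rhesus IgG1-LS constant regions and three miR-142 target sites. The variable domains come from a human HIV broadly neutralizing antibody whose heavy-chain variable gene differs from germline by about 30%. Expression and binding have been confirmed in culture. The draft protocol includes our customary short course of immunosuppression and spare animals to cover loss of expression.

Keep the customary precautions. Failure rates from HIV antibodies can exaggerate the risk of anti-drug antibodies (ADA) when applied to a lightly mutated mouse chimera, which deserves a pilot without immunosuppression. This construct is itself a heavily mutated HIV antibody, so that history is the right guide.

1. Size the cohort using loss rates for similar HIV antibodies, because heavy mutation correlates with ADA and serum levels can collapse within weeks.
2. Choose AAV9-seronegative animals, because existing capsid antibodies can block delivery.
3. Retain the rhesus constant regions and miR-142 sites. They limit foreign sequence and expression in antigen-presenting cells, although neither guarantees tolerance.
4. Give the planned immunosuppression under veterinary supervision. The risk justifies it, and the endpoint is antibody distribution, which makes disturbed lymphocytes less of a concern.
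5. Measure serum antibody and ADA in the same samples, continuing after drug withdrawal, because responses may emerge late.
6. Pair each biopsy with serum, so that systemic clearance is not mistaken for poor tissue entry.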